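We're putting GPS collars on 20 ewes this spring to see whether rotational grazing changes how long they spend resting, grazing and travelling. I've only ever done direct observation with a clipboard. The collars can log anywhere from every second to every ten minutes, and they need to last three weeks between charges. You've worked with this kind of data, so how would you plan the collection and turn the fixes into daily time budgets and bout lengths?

I'd aim for one fix per minute, after testing on two or three ewes that the battery will last three weeks. If it won't, try two minutes. Five-minute fixes give rough budgets but miss short bouts. Turn on accelerometers if available, because GPS error makes slow grazing resemble rest, and leave one collar on a post to measure that error.

Allow a few days for habituation, and log every paddock move. Ewes grazing together aren't independent replicates, so use several groups per treatment or, failing that, swap treatments between periods.

Your clipboard provides the validation. Collect 15 to 20 hours of continuous focal observations across ewes and times of day, with your watch synchronised to the collars.

Remove impossible jumps, calculate step lengths and turning angles, and fit a three-state hidden Markov model, for example with momentuHMM in R. Expect tiny steps for resting, short winding ones for grazing and long straight ones for travelling. Fit one model across treatments so the definitions match, then check it against your observations. If resting and grazing blur, add accelerometer activity or report just stationary versus moving.

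Daily budgets are each state's share of fixes, using days at least 90% complete. Bouts are unbroken runs of one state, excluding those cut by gaps. Compare treatments with mixed models accounting for group and ewe.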